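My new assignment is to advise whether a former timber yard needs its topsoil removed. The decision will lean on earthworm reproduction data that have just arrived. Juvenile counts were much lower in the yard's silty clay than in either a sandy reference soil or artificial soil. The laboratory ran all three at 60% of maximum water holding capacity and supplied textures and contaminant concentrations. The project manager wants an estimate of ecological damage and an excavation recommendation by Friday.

Before I turn these counts into truckloads, I have to know whether the worms were simply short of water. The suspect soil is also the finest. Although 40–60% of capacity suits artificial soil, 60% can leave a fine soil around −1,600 hPa, which could halt cocoon production without any contaminant. These data cannot separate the two explanations.

I'll request a repeat at matched matric potential. The laboratory should measure retention curves and dry bulk densities at vessel packing, then take the artificial soil's potential at 55% of capacity as the target, roughly −40 hPa or pF 1.6. Each soil's volumetric content there, times water density over bulk density, gives the water needed per gram of dry soil. I expect something like 65–80% of capacity for the field soils.

Since support for that target is limited, I also want a clean soil of similar texture included. If the deficit disappears, dryness was the likely cause. If it persists, contamination becomes more plausible, though pH and organic carbon still matter. On Friday I'll recommend retesting before anyone digs.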